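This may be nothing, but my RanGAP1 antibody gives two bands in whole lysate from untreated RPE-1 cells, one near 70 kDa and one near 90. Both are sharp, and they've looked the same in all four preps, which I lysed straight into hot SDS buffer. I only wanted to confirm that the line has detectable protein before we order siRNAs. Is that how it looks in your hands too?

That's the expected pattern for RanGAP1, though I'm going by its well-established behaviour, as I have no bench of my own. The band near 70 kDa is unmodified protein, and the one near 90 kDa carries SUMO1. Hot SDS preserves the upper band by inactivating SUMO proteases.

Go ahead and order the siRNAs. When you test them at 48 to 72 hours, quantify both bands, since the SUMOylated pool is stably bound at nuclear pores and may fade more slowly.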